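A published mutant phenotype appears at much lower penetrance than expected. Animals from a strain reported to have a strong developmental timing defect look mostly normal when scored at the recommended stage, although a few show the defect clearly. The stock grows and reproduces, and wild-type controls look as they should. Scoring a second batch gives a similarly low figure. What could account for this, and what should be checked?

My first suspicion would be the animals' growth history. Many heterochronic defects in C. elegans are suppressed by passage through dauer, and some are weakened by starvation or L1 arrest, so worms from an exhausted plate or a hatch without food can look nearly normal. Two batches handled alike would give the same low figure.

The causes worth checking, in order, are these:

- Culture conditions may differ from the paper's. Keep the strain fed and uncrowded for two or three generations, synchronise by a short egg lay, and match the published food and temperature, since many alleles are temperature sensitive.
- The stock may be mixed or still segregating. Genotype 10 to 20 individuals, including affected and normal animals, and rederive the line from a confirmed homozygote. If the strain is balanced, check that you are scoring the right class and whether maternal rescue applies.
- You may be missing the scoring window. Mutants often grow at a different rate, so stage by vulval and gonadal morphology. A precocious trait can look normal once wild type has caught up.
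- If your strain carries a reporter, it may be masking the defect. Some integrated multicopy reporters, including the seam marker scm::gfp, strongly suppress precocious alae in lin-42 nulls. Other timing mutants may not respond this way, so score marked and unmarked mutants side by side by DIC, and use the unmarked strain if they differ.
- The stock may have acquired a suppressor, which can spread quickly if it improves fertility. Thaw an early freeze or reorder the strain, and outcross if neither is available.
- The published assay may differ. Check the exact allele, the reporter and whether partial defects counted.

The quickest way to separate these is to single about five affected and five normal animals under the published conditions, genotype them after they lay, and score about 30 progeny from each. If every line shows a strong defect, conditions or staging were responsible. If penetrance follows genotype, the stock was mixed. If confirmed homozygous lines differ consistently, suspect a modifier.

If all remain low, score a fresh isolate, without any added reporter, alongside yours and ask the authors for their protocol. Freeze any line that behaves properly straight away, so you can return to it if the working stock drifts.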